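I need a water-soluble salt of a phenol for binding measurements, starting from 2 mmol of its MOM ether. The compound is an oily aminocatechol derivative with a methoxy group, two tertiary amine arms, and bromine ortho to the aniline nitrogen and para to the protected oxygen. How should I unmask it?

Whatever I choose will bathe an unusually reactive molecule in a reactive medium, and that tends to breed near-copies of the target. Acetone precipitation of histones from basic buffer does so, adding false variants, probably through reactive acetone by-products. Here the exposed part is the electron-rich ring, and I could end up measuring a mixture's binding.

Specifically, ordinary HCl can swap this bromine for chlorine as well as remove it. Bromination is probably reversible, so with HBr any released halogen would be bromine, able to restore my compound. I'll cool the ether in 20 mL of dry methanol to −60 °C and slowly add 0.60 mL of acetyl bromide. After 30 minutes cold and about 12 hours at room temperature, I'll confirm conversion and evaporate directly to the hydrobromide.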